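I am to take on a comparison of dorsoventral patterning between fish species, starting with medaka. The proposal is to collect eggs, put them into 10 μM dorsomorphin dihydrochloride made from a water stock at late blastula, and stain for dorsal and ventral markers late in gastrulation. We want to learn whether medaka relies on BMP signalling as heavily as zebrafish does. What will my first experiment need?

I need to avoid mistaking an ineffective treatment for a species difference. In Tübingen zebrafish, this regimen causes moderate dorsalization when the chorions have been removed. Leaving them on greatly weakens it, though that part rests on softer ground. Carry-over to medaka is unproven, so dechorionated embryos are my starting point, with a check built in.

I'll split one clutch four ways: dechorionated with drug, dechorionated with water, intact with drug and intact with water. Medaka chorions are tough, so I'll need hatching enzyme, used identically on both dechorionated groups. Both drug groups will get 10 μM from late blastula. I'll stain some embryos and follow the rest for body shape and tail defects.

If both drug groups are clearly and equally dorsalized and the controls are normal, I can keep chorions on afterwards. If only the dechorionated group responds well, removal goes into the protocol. If neither responds, I'll turn to the stock and dose. I'll get the enzyme now and run those four groups before making any claim about species.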